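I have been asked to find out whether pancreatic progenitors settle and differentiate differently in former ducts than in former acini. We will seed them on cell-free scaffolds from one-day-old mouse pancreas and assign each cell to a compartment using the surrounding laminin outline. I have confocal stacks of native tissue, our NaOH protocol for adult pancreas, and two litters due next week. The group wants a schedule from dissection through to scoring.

I should crosslink each pancreas briefly with the carbodiimide EDC before removing any cells. My scoring needs recognizable compartments, and newborn matrix can collapse even in brief, dilute NaOH, probably because it relies on its cells for support. A gentler adult protocol could leave plenty of laminin but no usable outlines.

The order matters most. EDC joins carboxyl groups to amines and is thought to stay outside intact cells, so it must precede any solvent, detergent or hypotonic lysis. Aldehydes would fix the cell contents too.

I will agitate throughout and rinse thoroughly in ultrapure water after each of the first four steps.

1. I will incubate fresh tissue for 5 minutes at room temperature in freshly made 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, without Tris or EDTA.
2. I will treat it with acetone for 2 hours, changing it halfway.
3. I will apply 10 mM NaOH just until it is completely transparent, roughly 20 minutes.
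4. I will digest with about 500 U of DNase I for 2 hours at 37°C.
5. I will wash for three days in PBS with penicillin and streptomycin, then equilibrate in medium for 4 hours.

The structural evidence is qualitative, so I will compare sections and whole mounts with native tissue and scaffolds made without EDC. I need open acini and ducts with continuous laminin and collagen IV. Nuclei, cytoplasm and E-cadherin should be gone, which needs checking because excess crosslinking could trap surface proteins.

A seeding pilot comes before scoring. Embryonic stem cells survive on such scaffolds, but cells placed on top mostly stay outside, so I may try duct injection. I must also tell the group that most sulfated glycosaminoglycans will be lost, and that progenitor differentiation and stiffness changes are untested.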